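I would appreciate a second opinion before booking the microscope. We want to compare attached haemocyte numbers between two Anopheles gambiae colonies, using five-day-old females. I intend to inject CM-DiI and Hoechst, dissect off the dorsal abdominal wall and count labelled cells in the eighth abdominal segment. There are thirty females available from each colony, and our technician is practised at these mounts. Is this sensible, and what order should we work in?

Most people would dissect and mount the dorsal wall, and that is a sound choice here. Dissection causes trouble with CM-DiI when the cells of interest lie in the thorax or first abdominal segment, where disrupted flight muscle takes up the dye and hides them. Those regions need counting through the cuticle of an intact animal. Your cells are in segment eight, far from the flight muscles, where either preparation gives similar counts. Go ahead as planned.

1. Agree on the anatomical boundaries of the counting area, including how to treat cells that touch its edge. Code the samples so that the scorer does not know the colony.
2. Inject each female with about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, making a small puncture well away from segment eight.
3. Hold the live females at 27°C for 20 minutes. Stagger the injections so that all receive the same labelling time.
4. Anaesthetise them on ice. If your routine includes fixation, apply it identically to both colonies.
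5. Separate the abdomen, open it along the sides and remove the gut and ovaries. Take care to keep the posterior end whole and avoid scraping the inner dorsal surface.
6. Rinse the dorsal wall gently in PBS and mount it flat under a coverslip.
7. Image promptly with the same settings throughout. Focus through the tissue and count CM-DiI-positive cells within your boundaries, using Hoechst to confirm nuclei.
8. Record one total per female, then report the difference between colonies with a confidence interval.

Alternate between the colonies during each session so that handling is balanced. Also check that pigmentation or autofluorescence does not make cells harder to see in one of them, and use the dissected preparation for every animal.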